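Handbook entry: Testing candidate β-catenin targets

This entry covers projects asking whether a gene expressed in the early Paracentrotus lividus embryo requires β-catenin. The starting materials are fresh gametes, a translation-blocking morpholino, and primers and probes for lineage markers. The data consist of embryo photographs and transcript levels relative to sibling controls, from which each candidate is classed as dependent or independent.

The customary approach is to inject zygotes and accept animalization as proof of knockdown, but this spares the β-catenin made just after fertilization. Around 20 minutes of synthesis brings skeletogenic transcripts near control levels, even though those genes require the protein.

1. **Inject eggs before fertilizing them.** This matters most, because it blocks the initial burst.
2. Keep untreated siblings and siblings blocked later. Both knockdowns will look alike, so compare their expression.
3. Sample near 10 and 15 hours to tell failed activation from failed maintenance.
4. Include foxA and gcm. Their lineages need hours of synthesis, so a fall exceeding twofold confirms morpholino activity, although it cannot confirm an early block.
5. Examine tbr in situ, since bulk measurements miss misplaced cells.
6. Score genes lost only after egg injection as dependent, with a short production requirement. Score unchanged expression as inconclusive if only a late block is available.

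The timing has limited replication and derives from photorelease. Check it at your culture temperature, and never apply it to reagents that destroy or sequester existing protein.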